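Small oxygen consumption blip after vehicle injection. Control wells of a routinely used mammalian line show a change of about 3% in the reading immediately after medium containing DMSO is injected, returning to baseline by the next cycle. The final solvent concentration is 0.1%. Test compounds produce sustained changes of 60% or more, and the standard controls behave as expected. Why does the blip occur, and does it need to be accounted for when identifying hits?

The blip is a normal injection artefact, and it needs no special correction. A 3% change that disappears within one cycle is about the size of ordinary measurement noise, and your compound responses are at least twenty times larger and sustained.

It happens because the injected liquid differs slightly from the well contents in temperature and dissolved oxygen, and the addition and mixing briefly disturb the cells and the sensor's surroundings. Oxygen consumption is calculated from a slope over a few minutes, so a little re-equilibration shows up as a change in rate. DMSO at 0.1% is well tolerated by most established lines, and the prompt recovery argues against a meaningful solvent effect.

For hit calling, express each well's response relative to its own last baseline readings, then compare it with vehicle wells on the same plate over the same cycles. That already accounts for the injection and any slow drift. I'd average the second and third readings after injection, applying the same window to every well, though including the first would barely change your results. A reasonable threshold is a change of at least 20% that also exceeds three standard deviations of the vehicle wells and persists for two consecutive readings. Confirm hits with a dose response on a separate day.

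Keep the injection volume and final DMSO concentration the same across wells, including throughout dilution series, and make up the injections in the same warmed, pH-adjusted assay medium that the cells are in. If you ever want to know whether the solvent contributes, add a few wells that receive medium alone. A matching blip would show that it comes from the injection itself.

I'd only revisit this if the vehicle response grew to around 10%, stopped returning to baseline, or you began looking for effects of just a few percent. As it stands, the assay is behaving well and you can carry on screening.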